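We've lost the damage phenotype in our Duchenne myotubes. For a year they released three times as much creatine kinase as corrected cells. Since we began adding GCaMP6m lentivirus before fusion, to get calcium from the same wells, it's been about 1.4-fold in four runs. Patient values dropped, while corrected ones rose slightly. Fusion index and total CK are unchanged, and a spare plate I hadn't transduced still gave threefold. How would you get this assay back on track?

My best bet is that GCaMP6m is protecting the patient cells by buffering the calcium that drives their damage. Buffering or transduction stress could explain the slight rise in corrected cells, so equal expression won't cancel the bias. Measure CK in untransduced wells and calcium in sister wells, treating those as possibly rescued.

Your spare plate doesn't separate sensor from virus, so compare both lines untransduced, with any polybrene alone, with matched GFP virus, and with full, quarter and tenth doses of GCaMP. Dose-dependent protection with GCaMP alone implicates the sensor, so keep it only if a readable dose preserves both lines' untransduced CK values across runs. If GFP or polybrene also narrows the gap, drop the polybrene, reduce the virus and transduce a passage earlier, then recheck.

If you need paired measurements, collect the CK medium from untransduced wells first, then load 1 to 2 µM Fura-2 AM. It also buffers calcium, but avoids days of exposure.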